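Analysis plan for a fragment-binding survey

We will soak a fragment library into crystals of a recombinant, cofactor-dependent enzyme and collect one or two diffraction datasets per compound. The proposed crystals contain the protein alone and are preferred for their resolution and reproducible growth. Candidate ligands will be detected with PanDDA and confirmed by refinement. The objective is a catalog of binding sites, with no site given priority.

The proposed crystals have an empty cofactor site. This can leave adjacent loops disordered and let false events dominate PanDDA, so resolution alone will not determine our choice. Before screening, we will compare local density and B-factors in a few crystals with and without cofactor. Ordered, consistent apo loops will lead to an apo pilot, whereas disorder in both forms will prompt a new construct or crystal form. If the cofactor orders the loops, or no comparison is feasible, the survey will use crystals grown with the cofactor.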